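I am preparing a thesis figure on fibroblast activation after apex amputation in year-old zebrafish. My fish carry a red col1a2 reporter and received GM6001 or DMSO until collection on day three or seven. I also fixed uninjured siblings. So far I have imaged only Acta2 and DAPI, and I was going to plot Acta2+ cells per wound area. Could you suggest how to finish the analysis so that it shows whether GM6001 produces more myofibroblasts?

Image the red channel before making that plot. The extra interstitial Acta2+ cells in GM6001-treated hearts have been found to lack the col1a2 reporter, so nearly all of an increase could be misassigned. Meanwhile, fibroblasts responding to resection activate without detectably increasing acta2.

Add a fli1a label to distinguish endocardium, which also expresses col1a2. Use vascular smooth muscle as your positive staining control, but omit it from scoring. In every group, sort roughly 650 cells per heart into reporter-only, Acta2-only, double-positive and negative classes. Calculate double-positive / (double-positive + Acta2-only). This fibroblast share will probably be close to zero. The evidence involves only one reporter and one nonspecific drug, however, so trust your counts and cross-check with tcf21.

Build the activation figure from fibroblast abundance and from postnb and fn1a/b expression inside those fibroblasts. Give the reporter-negative Acta2+ cells their own panel, stating that their identity is undetermined. Do not label them "myofibroblast-like" or attribute contraction or scarring to them.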